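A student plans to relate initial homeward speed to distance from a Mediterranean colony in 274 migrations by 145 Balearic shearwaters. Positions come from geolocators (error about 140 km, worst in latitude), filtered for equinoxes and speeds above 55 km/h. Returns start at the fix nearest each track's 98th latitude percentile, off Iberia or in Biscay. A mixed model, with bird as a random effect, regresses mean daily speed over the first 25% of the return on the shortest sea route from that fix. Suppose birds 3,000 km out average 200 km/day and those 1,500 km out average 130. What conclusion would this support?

The turning fix enters both variables. Choosing a near-northernmost position favours northward errors, and a fix misplaced to the north lengthens the route home while adding false southward movement to the first days of the return. That pushes the slope upwards, so its size needs comparing with the effect.

The first quarter of these returns should last roughly three or four days. To create a gap of 70 km/day, the distant birds would need roughly 250 km more northward error, on average, than the nearer ones. However, the same percentile rule applies to every track, so most of its bias is shared. The remaining random error, about 140 km, is small against a 1,500 km contrast, which mainly reflects where the birds really went. It could steepen the slope somewhat, but it is very unlikely to generate the whole difference. Equinox filtering also removes the worst latitude estimates.

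Provided the mixed model's confidence interval excludes zero, the result supports the conclusion that shearwaters starting farther from the colony begin their return faster. The difference is about 54%, or roughly 4.7 km/day for each additional 100 km, and the random effect accounts for repeated journeys by the same bird. This is consistent with birds adjusting their early pace to the distance ahead, although the association alone does not establish how, or whether, they judge that distance.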